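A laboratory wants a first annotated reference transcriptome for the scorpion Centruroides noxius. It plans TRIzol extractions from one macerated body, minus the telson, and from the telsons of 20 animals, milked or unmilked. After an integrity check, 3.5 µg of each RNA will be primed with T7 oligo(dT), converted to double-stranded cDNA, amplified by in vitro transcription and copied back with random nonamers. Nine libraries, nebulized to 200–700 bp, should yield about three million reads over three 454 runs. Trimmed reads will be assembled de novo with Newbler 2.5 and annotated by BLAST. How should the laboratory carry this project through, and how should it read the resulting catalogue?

The first thing to compare is the RNA supply with the demand. At roughly 1–3% mRNA, 3.5 µg of total RNA provides 35–100 ng of template. One round of T7 amplification should yield tens of micrograms, enough to make the few micrograms of cDNA needed per library, so material is unlikely to run out.

Length is more limiting. Oligo(dT) priming followed by random-primed copying favours 3′ ends, and the products may be only around a kilobase long. That covers venom peptide messages of a few hundred bases well, but will often miss the 5′ ends of long transcripts. Short cDNAs largely escape nebulization and should be retained by a 200–700 bp window. The bias therefore affects completeness without defeating gene discovery.

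Could abundant venom messages use up the reads? Three million reads at roughly 250–400 bases give about 1 Gb, against perhaps 20–40 Mb of expressed sequence. Even if a few transcripts took half of all reads, the rest would average more than tenfold coverage. Coverage will be very uneven, but thousands of moderately expressed genes should assemble.

I would go ahead as planned. Judge RNA integrity from the whole trace, because arthropod 28S rRNA often splits on heating and can mimic degradation. Keep the libraries identifiable, trim T7, adaptor and poly(A) sequence, remove ribosomal reads, and assemble everything together in Newbler's cDNA mode. Retain good singletons, annotate with translated BLAST, flag microbial or prey sequences from the body sample, and check apparent frameshifts for 454 homopolymer errors. Read the result as a useful but partial, 3′-weighted reference. Isogroups only approximate genes, isotigs may represent alleles or close paralogues, and many sequences will lack hits because they are untranslated or lineage-specific. A missing transcript does not establish a missing gene, and milked versus unmilked count differences are leads for follow-up.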